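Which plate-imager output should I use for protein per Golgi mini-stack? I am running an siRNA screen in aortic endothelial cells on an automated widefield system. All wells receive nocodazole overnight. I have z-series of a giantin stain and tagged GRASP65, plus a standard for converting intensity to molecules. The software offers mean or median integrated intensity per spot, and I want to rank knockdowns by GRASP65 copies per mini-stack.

Use neither as it stands. After nocodazole, something like half the spots in endothelial cells can be two stacks stuck together. With a paired fraction f, the mean is inflated by 1 + f, or about 1.5-fold. The median can sit among singles, among pairs, or in the gap. A knockdown that only changes pairing could therefore look like a hit. Export the individual objects and do the following.

1. Deconvolve, or calibrate apparent lengths against objects of known size, because widefield blur enlarges spots.
2. Segment on giantin so that GRASP65 abundance does not determine the masks. Leave touching pairs unsplit.
3. Record each object's long axis, L, and background-subtracted integrated GRASP65 intensity. Look at bent objects, as partners often meet at an angle.
4. Establish the length of one stack, l, preferably by electron microscopy. Begin with 0.6 μm for these cells.
5. Give each object n = max(1, round(L/l)) stacks. Thus, a 1.2 μm spot counts twice. Values above two should be rare and may indicate crowding or incomplete dispersal.
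6. Convert intensity to molecules. Within each cell, divide total molecules by total n for those same objects. This is the step that removes the bias.
7. Rank on that value, and report the measured paired fraction for every condition.

The one-half figure rests on limited evidence and other labs' findings vary, so validate this on your plates. Pairs should have about double the signal of singles, and singles alone should reproduce the corrected estimate. Otherwise, suspect misclassification or different composition, and present the classes separately. Watch for short spots with double brightness, which may be pairs pointing along the optical axis. Rerun with different thresholds and values of l, and state how much the result shifts. Finally, confirm pairing in a subset by super-resolution or electron microscopy, because length cannot distinguish two stacks from one big one.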